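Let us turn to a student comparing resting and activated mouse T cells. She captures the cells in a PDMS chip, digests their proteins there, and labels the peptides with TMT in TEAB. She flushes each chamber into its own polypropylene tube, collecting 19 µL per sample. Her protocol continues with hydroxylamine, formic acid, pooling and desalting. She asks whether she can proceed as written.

She can. Think about when hydroxylamine gives trouble. If you add it and then formic acid inside PDMS, you may get dark channels and bubbles that shift the sample or stop the flow. That is a qualitative finding with an unsettled explanation, but it is reason enough to use an hour with Tris when those steps happen on the chip.

Now ask where her peptides are when the quencher arrives. They are already in polypropylene. Neither the hydroxylamine nor the acid will touch the device, so its material has no bearing on her choice, and a longer quench with a different reagent would solve nothing.

She adds 1 µL of 5% hydroxylamine to each 19 µL sample, making 0.25%, mixes, and waits 15 minutes at room temperature. She keeps the samples separate until then so that leftover label cannot tag peptides from another condition. Next she acidifies with formic acid, combines the tubes and desalts on C18. After the routine check of labeling completeness, she can compare her T cells.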